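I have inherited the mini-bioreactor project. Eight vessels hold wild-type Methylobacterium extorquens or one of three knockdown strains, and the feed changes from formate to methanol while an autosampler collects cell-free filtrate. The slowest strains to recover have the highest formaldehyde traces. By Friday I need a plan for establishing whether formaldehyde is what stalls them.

The autosampler never sees inside the cells. A leaky strain can lag and release severalfold more formaldehyde with normal internal levels and survival, so that correlation cannot decide this. I'll restart every vessel near OD600 0.2 for enough biomass, then pellet 5 mL and count colonies every two to three hours. I'll bead-beat the drained pellets in buffer and assay with Purpald. Internal concentration is lysate concentration × resuspension volume ÷ total cell volume. An excess over wild type with falling viability would support poisoning, while normal values would point toward carbon loss.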